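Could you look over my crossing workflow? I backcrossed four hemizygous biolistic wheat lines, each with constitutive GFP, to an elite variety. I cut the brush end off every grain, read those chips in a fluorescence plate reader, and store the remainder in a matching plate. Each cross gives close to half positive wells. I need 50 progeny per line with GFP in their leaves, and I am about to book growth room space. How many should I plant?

Run a paired pilot for each line before booking. Your chips report endosperm expression, and bombarded wheat can express there while the seedling stays dark, constitutive promoter or not. A plate reader and a tidy 1:1 ratio cannot reveal that.

1. Germinate the stored portions from about 30 positive wells per line, along with some negatives, preserving well identities.
2. Score the leaves. Calculate p, the fraction of seedlings from positive chips that fluoresce. Thirty agreements out of thirty still allow a failure rate of about 10% at 95% confidence.
3. Plant 50/p positive grains, adding spares for sampling error and poor germination. If p is near zero, switch to another line.
4. Select the final plants on leaf fluorescence. Run PCR on dark ones to see which are silent carriers, and check expression again after the next cross.

A shortfall of around a tenth is a rough average, though it is not established for mature chips or your background. Don't just add that much everywhere: many lines need almost nothing extra, while an occasional one gives no expressing seedlings.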